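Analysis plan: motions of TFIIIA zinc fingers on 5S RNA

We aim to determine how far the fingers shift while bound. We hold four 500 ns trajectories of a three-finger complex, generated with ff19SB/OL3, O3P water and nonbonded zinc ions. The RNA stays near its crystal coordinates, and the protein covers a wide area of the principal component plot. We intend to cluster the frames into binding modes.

Clustering will wait until we know whether the protein is intact. Polarizable O3P combined with ff19SB/OL3 can unravel termini, long loops and metal sites on this timescale while the RNA looks normal. Clustering would then label stages of damage as binding modes.

We will calculate backbone RMSD for the protein alone, plot zinc-ligand distances and view the residues with the largest fluctuations and principal component loadings. Escaped zinc or unfolding fingers will disqualify a trajectory as evidence of broader sampling.

Production will use fixed-charge water with matching ions and bonded zinc. We will start four 500 ns replicas each of ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E, then extend them. Interface and RNA tertiary contacts will be plotted over the full length, because OPC can disrupt both in microsecond runs despite a quiet beginning. Modes found in only one setup will be reported as provisional.

These concerns rest on few systems, and free zinc can escape in OPC too. Before blaming O3P, we will repeat that setup with bonded zinc and gentler equilibration.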